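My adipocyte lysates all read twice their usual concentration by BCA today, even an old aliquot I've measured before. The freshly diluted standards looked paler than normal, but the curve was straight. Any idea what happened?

Your standards were probably made at half their intended concentration. That gives a pale but perfectly straight curve with half the usual slope, so every unknown reads double. The old aliquot doubling too points to the assay rather than your lysates.

The likely slips are these:

- You may have used a 1 mg/mL BSA stock in place of the usual 2 mg/mL, so check the label.
- An extra twofold dilution at the start of the series would shift every point by one step. Entering the wrong concentrations in the plate template can also double the results, but would not explain the paler wells.
- The stock may have been thawed without mixing, or the standard wells may have received half the volume that the samples did.

The quickest check is to compare today's raw absorbances with an earlier run. If the old aliquot has about the same absorbance as before and the blank-corrected standards have halved, the standards are at fault. Weak reagent or a short, cool incubation would make samples and standards paler together, and would largely cancel out.

Make a new series from an unopened BSA ampoule, diluted in the same buffer as your samples. Run it beside today's standards and the old aliquot, with equal volumes in every well, for 30 minutes at 37°C. The aliquot should return to its usual value. If it still reads high, check the sample dilution factor and pipettes, and run lysis buffer alone to look for background.

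Your lysates should be fine, but remeasure them rather than simply halving the numbers, unless you find the exact error. Any gel samples prepared from today's values will contain about half the protein you intended. It is worth freezing small aliquots of that old lysate as a check for every plate.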